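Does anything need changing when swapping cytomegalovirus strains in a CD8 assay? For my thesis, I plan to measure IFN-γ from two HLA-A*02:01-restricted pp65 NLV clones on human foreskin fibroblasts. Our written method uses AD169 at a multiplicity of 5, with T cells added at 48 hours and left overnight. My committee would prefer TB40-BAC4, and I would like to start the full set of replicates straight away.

Hold the replicates until you have seen a response to TB40-BAC4 itself. On MRC-5 fibroblasts, with your dose and schedule, NLV clones can recognize AD169 and still release only background IFN-γ against TB40-BAC4. Treating the targets with IFN-γ before or after infection does not rescue them.

Labs do not all get the same answer. T cells engineered with pp65 receptors respond to TB40 when added at infection at multiplicities of 0.1–1, and a highly active pp65 line can degranulate against Merlin. Those designs differ in several ways, so timing alone cannot be credited. Check your own combination on one plate.

1. Confirm your fibroblasts' HLA type. You want both HLA-A*02:01 and HLA-C*07:02, and HLA-C*07:01 will not substitute. Use MRC-5 if your line lacks either.
2. Pretreat the targets with 300 U/mL IFN-γ for 72 hours, then wash well. This is for the benefit of the control in step 5.
3. Set up uninfected, NLV-loaded, AD169-infected and TB40-BAC4-infected targets from that same line.
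4. Make two arms with identical virus doses. One receives your clones at infection, and the other receives them at 48 hours.
5. Add an HLA-C*07:02-restricted IE-1 CRV clone to matching infected wells at 48 hours. It recognizes pretreated TB40-BAC4 targets without impairment, showing that they are infected and visible to T cells.
6. Read undiluted supernatants from both arms after 24 and 48 hours of co-culture.

If the peptide wells fail, check the clones and the assay. If the CRV wells fail, check the infection and that clone. Expect the AD169 pp65 response to weaken later in infection.

When every control works and TB40-BAC4 still gives no pp65 response, the first things to try are longer continuous co-culture, higher-avidity effectors and a different dose, each separately. Write whichever condition gives a clear TB40-BAC4 signal into your method, and run the thesis replicates with that.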